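To count ovarian granulosa cells in sex-reversing mouse gonads, people score cells that have the marker Foxl2 and lack Sox9. I read that a separate population, the supporting-like cells, can expand in these gonads and pass the same test.

Chromatin researchers call a protein enhancer-bound when one histone mark pulls down more of it than another. Some Polycomb proteins narrowly qualify while sitting around repressed promoters, where both marks are scarce. Each rule admits outsiders in territory it wasn't built for.

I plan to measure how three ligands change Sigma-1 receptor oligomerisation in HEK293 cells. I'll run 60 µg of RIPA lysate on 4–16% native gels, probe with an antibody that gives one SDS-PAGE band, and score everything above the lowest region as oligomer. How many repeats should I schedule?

I too would be exporting an identity test, and new surroundings can supply new things that pass it. My antibody is the rule, and the native gel is the unfamiliar territory. Extra signal would inflate oligomers and compress ligand effects, however often I repeated the experiment.

The resemblance is only logical, as the source of background here is unknown. But heavily loaded native lanes can show a strong top band that persists in knockouts and fades with less lysate. I'll treat it as probably non-specific.

First I'll book a pilot with wild-type and knockout lysates at 25 and 60 µg. Three hours of 2 µM BD-1047, an antagonist, on intact cells should shift signal from the lower protomer region to the middle oligomer region. If both vanish in knockouts, I'll choose my repeat number from the variability of middle/(middle + lower), excluding the top.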